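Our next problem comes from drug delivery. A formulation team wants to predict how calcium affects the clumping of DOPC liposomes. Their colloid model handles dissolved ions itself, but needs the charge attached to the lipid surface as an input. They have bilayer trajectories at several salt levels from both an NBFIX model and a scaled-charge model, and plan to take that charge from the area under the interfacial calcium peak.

That peak mixes attached ions with hydrated ones at the same depth. NBFIX discourages attachment without necessarily moving the peak, so similar areas can hide very different bound charges. Instead, tally the ions lying within 0.325 nm of any phosphate or carbonyl oxygen, once each per frame. Express the mean per lipid, and plot it against the concentration left in bulk water. Multiplying by 2e and dividing by the area per lipid gives the attached charge density. Remember that NBFIX underbinds on phosphatidylcholine, so it will supply too little charge.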